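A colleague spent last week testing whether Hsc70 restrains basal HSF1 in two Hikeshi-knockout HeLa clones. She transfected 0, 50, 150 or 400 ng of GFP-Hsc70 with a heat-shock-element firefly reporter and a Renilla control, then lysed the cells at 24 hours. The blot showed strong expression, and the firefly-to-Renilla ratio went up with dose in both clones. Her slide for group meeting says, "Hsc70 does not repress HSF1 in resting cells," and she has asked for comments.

Firefly luminescence reflects how long the enzyme stays active as well as how much is made, and that enzyme is an HSP70 client in the cytoplasm. In these clones, added Hsc70 has ready access to luciferase and poor access to nuclear HSF1. A strong band on a blot does not overcome the missing importer. An increase is therefore unsurprising, and the slide's conclusion does not follow.

The essential repeat uses Hsc70 bearing a classical nuclear localization signal at the same doses. She should compare it with her present construct and an export-tagged one, check all three by microscopy, and put Hikeshi back in separate wells.

Renilla may respond differently to chaperones, so the denominator should be the same firefly variant, constitutively driven in matched wells. She should also measure HSPA1A and HSPH1 transcripts. A fall in both RNA and light would show repression.

Enzyme protection is only a likely account of her first result. Unchanged transcripts, together with better survival of luciferase activity after two hours in 25 μg/ml cycloheximide, would support it.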